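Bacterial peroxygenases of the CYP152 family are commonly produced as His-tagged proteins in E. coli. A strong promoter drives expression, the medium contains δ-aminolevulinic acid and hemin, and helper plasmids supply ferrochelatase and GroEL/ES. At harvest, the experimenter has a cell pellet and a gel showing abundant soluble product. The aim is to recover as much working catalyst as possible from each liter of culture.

The customary approach is to purify immediately, but this assumes that the cells have finished installing the cofactor. Despite supplementation, around half the product may be apoprotein, which lacks heme yet binds nickel resin through the same tag.

The remedy is to supply heme in the extract. Clarify the lysate, remove nucleic acids with 0.1% (v/v) polyethylenimine and centrifugation, and calculate the dose:

Hemin (mg) = 0.02 × total protein (mg/mL) × volume (mL).

Add this amount and incubate for 16 hours, preferably at 4 °C away from light. Centrifuge, purify on Ni-NTA, and desalt. Occupancy typically levels off near 75%, and holoenzyme recovery rises about 1.5-fold, which repays the extra day. Repeating the treatment after purification is unlikely to add more.

Occupancy is the molar ratio of heme, measured as pyridine hemochromagen, to enzyme. Because stray hemin inflates this ratio, also measure turnover per heme. These conditions rest on limited evidence and may not be optimal. Other P450 families warrant a small pilot, and enzymes that are already well loaded have little to gain.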